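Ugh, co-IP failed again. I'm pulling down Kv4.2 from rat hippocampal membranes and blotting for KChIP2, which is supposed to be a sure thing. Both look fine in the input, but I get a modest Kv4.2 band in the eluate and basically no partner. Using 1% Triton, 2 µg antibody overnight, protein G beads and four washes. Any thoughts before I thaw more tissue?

I'd first suspect that you're recovering too little Kv4.2 to see its partner, since this interaction normally survives Triton. Before thawing more, blot any saved pellet, cleared extract and unbound fractions for both proteins.

1. If Kv4.2 is mostly unbound, capture is limiting. Try 5 µg of an IP-validated antibody per 500 µg protein. Choose a C-terminal epitope, because KChIP2 binds the N-terminus and antibodies directed there may favour free channel.

2. If it's mostly in the pellet, extraction is poor, which an input taken before clearing would hide. Solubilize for an hour at 4°C at 1 to 2 mg/mL, comparing Triton with 1% DDM.

3. If Kv4.2 is depleted but little elutes, use SDS sample buffer for ten minutes at 60°C, as boiling can aggregate the channel.

4. If Kv4.2 recovers well without KChIP2, the complex may be dissociating. Bind for three hours, then wash three times quickly in 150 mM NaCl with 0.1% Triton.

KChIP2 runs close to antibody light chain, so use a conformation-specific secondary or a primary from another species, and include an IgG control. If it still fails, pull down KChIP2 and blot for Kv4.2.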